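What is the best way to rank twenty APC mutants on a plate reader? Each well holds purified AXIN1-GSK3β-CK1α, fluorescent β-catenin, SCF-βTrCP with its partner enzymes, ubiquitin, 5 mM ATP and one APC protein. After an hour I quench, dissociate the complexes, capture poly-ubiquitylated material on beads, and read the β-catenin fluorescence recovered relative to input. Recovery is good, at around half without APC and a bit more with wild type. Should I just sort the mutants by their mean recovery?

Best answer: First rerun the plate with a partially inhibitory dose of CHIR-99021 in every comparison well, starting at about 5 µM and quenching after 30 minutes. With GSK3 at full speed, AXIN1 alone uses up half your range, so sorting the present means would largely sort noise. Restraining GSK3 costs the APC-free wells more than the others and can stretch the wild-type effect to around sixfold.

That setting is not established for bead capture, so devote a pilot plate to wild type and no APC at 0 to 20 µM, with uniform DMSO and stops at 15, 30 and 60 minutes. Select the best ratio at which APC-free wells still exceed the blank and substrate remains. Make blanks by omitting the AXIN1-kinase complex, because inhibitor wells still react. Retitrate whenever ATP or kinase levels change.

Using recovery as f, score [f(mutant) − f(no APC)]/[f(wild type) − f(no APC)] on three independent plates. Also check on a gel that your beads recover short polyubiquitin chains, since APC shortens chains and could otherwise be undercounted.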